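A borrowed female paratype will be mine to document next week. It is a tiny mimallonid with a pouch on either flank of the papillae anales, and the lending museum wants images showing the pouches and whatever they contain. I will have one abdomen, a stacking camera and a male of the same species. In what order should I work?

The camera has to come first. In Micrallo minutus, a pouch full of loose, presumably male-derived setae loses most of them on extension, so a late picture could shortchange this paratype. I need matching views while retracted, after handling in fluid and after slow extension, with a count of shed setae at each stage. Anything released goes into labeled left and right vials for comparison with both sexes' setae, and the male gets his own dish and tools. I will not brush, flush or extend until the retracted images are saved.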